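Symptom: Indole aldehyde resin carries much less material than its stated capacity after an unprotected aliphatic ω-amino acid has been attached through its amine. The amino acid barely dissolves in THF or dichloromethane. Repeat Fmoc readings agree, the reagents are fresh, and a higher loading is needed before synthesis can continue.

The usual dehydrating agent, trimethyl orthoformate, performs poorly in the acidic mixture that dissolves these compounds. Switching to 3 Å molecular sieves can roughly triple loading, though evidence is limited, so compare Fmoc readings afterward.

Per 150 mg of resin, use 20 equivalents of amino acid dissolved in 7.5 mL of acetic acid, 5 mL of anhydrous methanol and 5 g of sieves. Shake at 37 °C for 18 hours. Remove the sieves, then reduce with 30 equivalents of NaBH3CN for 18 hours at room temperature. Vent hydrogen and HCN into a hood, and segregate cyanide waste.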